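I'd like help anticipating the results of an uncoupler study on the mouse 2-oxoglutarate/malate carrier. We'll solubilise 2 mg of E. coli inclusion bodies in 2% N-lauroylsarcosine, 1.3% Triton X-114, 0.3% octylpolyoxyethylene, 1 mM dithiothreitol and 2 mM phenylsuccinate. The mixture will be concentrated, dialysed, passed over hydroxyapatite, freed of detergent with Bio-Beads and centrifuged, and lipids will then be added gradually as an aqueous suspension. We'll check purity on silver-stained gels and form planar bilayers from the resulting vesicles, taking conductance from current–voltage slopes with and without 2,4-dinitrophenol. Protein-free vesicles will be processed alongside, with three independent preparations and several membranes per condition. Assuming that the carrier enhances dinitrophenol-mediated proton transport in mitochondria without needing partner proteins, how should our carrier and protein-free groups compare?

If folded carrier reached the bilayers, your assumption would predict a larger dinitrophenol-induced conductance with protein than without. The question is whether this preparation can deliver folded carrier from inclusion bodies.

Mitochondrial carriers can be refolded from sarcosyl, but their hydrophobic surfaces must stay covered throughout, first by detergent and then by lipid. Reconstitution normally works because lipid is already present in mixed micelles as the detergent is withdrawn. In your sequence, dialysis and Bio-Beads remove the detergent before any lipid arrives. Most of the carrier should then aggregate or stick to the beads and tube, and centrifugation will remove the aggregates. Phenylsuccinate may stabilise the binding site, but it cannot shield six transmembrane helices. Adding an aqueous lipid suspension afterwards, however gradually, will not recover the lost protein or efficiently insert what remains. Residual Triton might keep a little soluble, but that is unlikely to give useful, reproducible incorporation.

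A silver-stained gel would not establish success, because a clean band says nothing about folding or insertion, although comparing the pellet with the final vesicles should reveal the loss. Three independent preparations will all share the same fault.

Add the lipids while the protein is still in detergent, and only then remove the detergent slowly. Confirm that the carrier floats with the vesicles on a density gradient, and check for malate/2-oxoglutarate exchange after washing out the phenylsuccinate. With active proteoliposomes, you should see the enhancement you expect.

As written, the carrier and protein-free groups will probably look much the same. Both should have low baseline conductance and show a similar rise with dinitrophenol, which carries protons across lipid on its own. That would be a false negative caused by failed reconstitution, and would say nothing against the carrier's role in mitochondria.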